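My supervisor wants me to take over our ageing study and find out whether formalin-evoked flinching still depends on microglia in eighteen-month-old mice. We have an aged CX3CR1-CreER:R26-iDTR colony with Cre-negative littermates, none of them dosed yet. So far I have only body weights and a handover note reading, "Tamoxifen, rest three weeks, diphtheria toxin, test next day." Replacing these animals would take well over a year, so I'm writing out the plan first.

The part I must change is "next day". Resting the mice spares circulating monocytes and paw skin macrophages, yet leaves dorsal root ganglion (DRG) macrophages vulnerable. Those cells can also drive pain, so I might credit microglia with their effect, by an unknown amount. DRG counts should recover three days after the last dose, whereas spinal microglia stay low through day 4. I'll aim for day 3.

1. I'll give both genotypes four intraperitoneal tamoxifen doses of 150 mg/kg, 48 hours apart, and wait at least three weeks.
2. I'll give two toxin doses of 50 µg/kg, 48 hours apart. The second marks day 0.
3. I'll take a pilot group through this first, because the timing has a narrow evidence base and old mice may repopulate differently. I need about six mice at each of four points: before toxin and on days 2, 3 and 4.
4. I'll count Iba1-positive cells in dorsal horn and lumbar DRG, and F4/80-positive cells in paw skin. For each tissue, ratio = density ÷ control density. My test day is the earliest with DRG and skin near one and the cord still low.
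5. On that day in the main cohort, I'll confirm that rotarod performance and uninflamed mechanical and thermal thresholds match toxin-treated controls. Only then will I inject formalin and score for an hour, so that induction also follows DRG recovery.
6. I'll stain all three tissues from these same mice. This is my evidence of selectivity. A smaller second phase after a normal first won't do, since macrophage depletion with clodronate can look identical.

Even with clean staining, I can't assume that the new macrophages work normally, or locate the effect in the cord, because brain microglia die too. Any follow-up lasting several days would run into microglial recovery and need a complementary approach.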